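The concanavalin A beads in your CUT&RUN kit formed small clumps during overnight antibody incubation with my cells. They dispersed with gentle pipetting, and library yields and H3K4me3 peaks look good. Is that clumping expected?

Yes, small clumps are common after an overnight incubation, and yours sound harmless. Concanavalin A binds sugars on the cell surface, and because each bead and cell has many binding sites, they bridge into loose aggregates as they settle. Since yours dispersed with gentle pipetting and gave good yields and H3K4me3 peaks, there's no reason to repeat the experiment or change your protocol.

A few habits help keep the clumping mild:

- Keep the beads submerged overnight at 4°C. A nutator with the tube caps slightly raised works well, whereas turning small volumes end over end can strand beads on the walls or lid, where they dry out.
- Resuspend gently before each wash, and especially before adding pAG-MNase and starting digestion, so all the cells get even exposure. A P200 is usually fine, and wide-bore tips help with fragile cells.
- Keep the ratio of cells to beads consistent. About 500,000 cells per 10 µL of bead slurry is a common starting point, but stay with the amounts that just worked for you.
- Give the tubes a brief, gentle spin before putting them on the magnet, and add the next buffer promptly after removing the supernatant.

Clumping would deserve attention if it became stringy or gelatinous, wouldn't disperse, or came with rising IgG background or inconsistent replicates. That usually means cells are lysing and releasing DNA. In that case, check that starting viability is around 90% or better, handle the cells more gently, and titrate digitonin to the lowest concentration that makes more than 95% of them take up trypan blue. For a particularly fragile cell type, isolated nuclei or light fixation with 0.1% formaldehyde for one minute can help.

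If you're moving on to a less abundant target, carry H3K4me3 and IgG along as controls. This run gives you a useful benchmark for both how the beads should look and what a successful library yields from your cells.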